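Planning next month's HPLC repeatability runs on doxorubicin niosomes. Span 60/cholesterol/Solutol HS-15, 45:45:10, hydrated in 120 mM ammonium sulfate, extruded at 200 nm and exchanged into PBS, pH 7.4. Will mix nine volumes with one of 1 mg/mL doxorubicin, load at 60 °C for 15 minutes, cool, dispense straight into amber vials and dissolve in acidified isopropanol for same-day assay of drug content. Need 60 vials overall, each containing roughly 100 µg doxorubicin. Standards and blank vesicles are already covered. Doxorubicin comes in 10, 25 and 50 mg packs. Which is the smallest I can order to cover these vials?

Sixty vials at 100 µg each comes to 6 mg of doxorubicin. Mixing one volume of 1 mg/mL stock with nine of vesicles gives 100 µg/mL, so each vial takes 1 mL, and I need 6 mL of stock and 54 mL of niosomes. The question is whether anything between the supplier's bottle and my vials could use up the other 4 mg in the smallest pack.

Loading efficiency is the first candidate. Span 60 vesicles containing Solutol could leak some of their ammonium gradient at 60 °C and leave a good share of the drug outside. But I am dispensing the whole mixture, with no dialysis, column or spin after loading, and then dissolving everything in acidified isopropanol. Free and entrapped drug both count toward the content. Extrusion and buffer exchange happen before the drug goes in, so those losses cost me only vesicles.

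The salt form changes the arithmetic slightly. The pack will almost certainly be the hydrochloride, about 580 g/mol against 544 for the free base. Even if I express my target as base, I need only 6.4 mg of salt. I can also dissolve it in the supplied container, so there is little to lose in handling the powder.

What about degradation or sticking to surfaces? Doxorubicin is less stable at pH 7.4 than in mild acid, but fifteen minutes of heating, amber glass and a same-day assay leave little opportunity for substantial loss. Adsorption matters mainly in much more dilute solutions, and a few percent either way would still leave me at roughly 100 µg. Standards and blanks are covered, so they make no claim on this order.

Preparing 70 mL overall gives me ten vials' worth of dispensing allowance and uses 7 mg, or about 7.5 mg on a free-base basis. That leaves at least a quarter of the pack untouched, so I am confident in the margin. I'll order the 10 mg pack.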